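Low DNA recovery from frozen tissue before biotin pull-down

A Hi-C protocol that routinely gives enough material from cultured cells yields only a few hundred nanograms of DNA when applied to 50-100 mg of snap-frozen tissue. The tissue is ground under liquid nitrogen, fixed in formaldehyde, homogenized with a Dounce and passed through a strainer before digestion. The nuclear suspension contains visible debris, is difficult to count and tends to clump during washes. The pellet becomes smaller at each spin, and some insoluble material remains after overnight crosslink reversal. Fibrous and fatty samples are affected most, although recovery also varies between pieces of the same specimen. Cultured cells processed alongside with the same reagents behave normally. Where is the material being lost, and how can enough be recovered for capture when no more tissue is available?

Most of the loss is probably before digestion, with nuclei trapped in matrix and discarded on the strainer. To confirm, extract DNA from the strainer residue, fat layer, wash supernatants and final insoluble material, and measure it by Qubit.

1. DNA on the strainer means incomplete release. Grind more finely, Dounce with loose then tight pestles, and rehomogenize and rinse the residue. For very fibrous samples, skip straining and digest the fixed powder directly.
2. DNA in the fat or supernatants means poor pelleting. Rehomogenize the fat layer, use low-binding tubes with 0.5% BSA in washes, and spin fewer times, at 1,000 to 2,500 g for 10 minutes in a swinging bucket.
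3. DNA in the final residue means incomplete extraction. Add fresh proteinase K and 1% SDS, shake at 55°C for several hours, continue at 65°C overnight and precipitate with glycogen.

Little DNA anywhere suggests low cellularity, which would also explain variation between pieces.

With no tissue left, re-extract any post-ligation residue and pool it with its sample. Material saved from earlier steps needs digestion and ligation first. A few hundred nanograms can still support capture: use a low-input, on-bead library preparation, split all the beads across several PCRs of about 8 to 12 cycles, and pool indexed libraries to reach the hybridization input. Check duplicates with shallow sequencing, and merge replicates or use coarser bins if complexity is low.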